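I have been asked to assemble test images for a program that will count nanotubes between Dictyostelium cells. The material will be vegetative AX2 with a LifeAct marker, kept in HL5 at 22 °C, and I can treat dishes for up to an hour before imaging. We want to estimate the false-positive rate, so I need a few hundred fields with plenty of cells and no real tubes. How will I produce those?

The standard shortcut is to add latrunculin B and label every field negative, but that would fill my negative set with real tubes. At 10 µM it connects about a third of these cells, up from a few percent, and I would be penalizing the program for correct detections.

I'll make the blanks with 50 µM cytochalasin D, which leaves no tubes that can be seen. First I'll hand-score four DMSO-matched dishes: no drug, 10 µM latrunculin B, 50 µM cytochalasin D, and both. I need live images because fixation breaks tubes, and brightfield because I can't trust an actin marker after disrupting actin. The double treatment is my best evidence, given that a hundred untreated cells yield only about one tube anyway.

I don't know that the cells will stay well at this concentration, so I'll wash them and look for normal outlines and migration. If they recover, and tubes remain with latrunculin alone but are absent from both cytochalasin dishes, the cytochalasin fields become my negatives. If either check fails, I'll change the treatment before labeling anything.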